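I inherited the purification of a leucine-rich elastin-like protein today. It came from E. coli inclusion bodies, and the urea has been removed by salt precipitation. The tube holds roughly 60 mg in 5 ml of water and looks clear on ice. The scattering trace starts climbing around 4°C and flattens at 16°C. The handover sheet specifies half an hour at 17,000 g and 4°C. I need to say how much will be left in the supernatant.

Aggregation is only beginning at 4°C, so most should stay up, although a clear tube can hide aggregates that gradually sediment. I'll pencil in 40 mg after half an hour, or nearly 50 mg after two minutes. Those guesses derive from a single construct, so I'll spin aliquots for 2, 10 and 30 minutes and calculate pellet product over total product from gel bands, corrected for volume and dilution. The briefest spin that removes contaminants wins. I won't reach for urea first, because 4 M could stop the protein precipitating when warmed.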